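An extra 34 mass units can appear when chemists hydrogenate a nitro-bearing relative of morphine over palladium in hydrochloric acid. They intend only to make an amine, but some molecules also acquire chlorine, by an unknown mechanism. Conditions chosen for one transformation can thus perform another, adding species that the sample never contained.

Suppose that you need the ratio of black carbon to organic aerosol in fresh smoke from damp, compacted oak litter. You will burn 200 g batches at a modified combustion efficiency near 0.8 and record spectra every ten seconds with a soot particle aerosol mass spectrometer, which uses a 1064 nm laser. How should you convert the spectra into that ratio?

Here too, a forceful step is trusted to do just one thing.

| Part | Synthesis | Smoke analysis |
|---|---|---|
| Conditions | Catalyst, hydrogen and acid | Laser heating |
| Intended job | Make an amine | Vaporize soot |
| Extra change | Chlorination | Probably charring of organics |
| Sign | Heavier byproduct | C₅⁺ and larger clusters |

Counting every cluster can make this smoke look ten times sootier than it is. The chemist can switch acids, but you need the laser, so your correction belongs in the analysis. Its cutoff is empirical.

Assign only C₁⁺–C₄⁺ to black carbon, since the larger ions, led by C₅⁺, can supply about 90% of the cluster signal. Constrain C₁⁺ from C₃⁺ using your calibrant's ratio. Divide the sum by the collection efficiency and by a relative ionization efficiency based on those four ions. Finally, divide by organic aerosol from the same laser-on periods.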